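Living cells react to being prepared, and their reaction can pass for their normal state. Biologists who separate tissue into cells for RNA sequencing often work on ice to keep genes quiet. The chilled cells still switch on stress genes, making the original tissue look more stressed than it was. Even a protective procedure leaves cells time to change.

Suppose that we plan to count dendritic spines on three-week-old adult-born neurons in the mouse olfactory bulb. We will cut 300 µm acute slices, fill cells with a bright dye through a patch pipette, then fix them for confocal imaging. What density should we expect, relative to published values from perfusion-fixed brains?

These cells also stay alive through their preparation, with slicing and filling in place of digestion, and spines in place of RNA. That warns of a change without giving its direction. Slicing adds spines in hippocampal area CA1, but immature adult-born granule cells of the dentate gyrus can show about 45% lower density after slicing and filling, even when brilliantly labelled. Their new spines may retract, although this is unproven. A similar shortfall in the bulb could be mistaken for sparse wiring.

Do not forecast a gain from CA1, then. Suspect a deficit, and measure it in a pilot by dividing filled density by perfusion-fixed density, matched for cell age and dendritic layer. The dentate factor, about 0.56, is tentative and may not apply here. Compare treatments within one preparation, and check whether their ratio holds in the other, since in dentate cells ratios appear to travel better than absolute counts.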